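Halving a legume root nodule is meant to reveal whether symbiotic bacteria live inside, with pink meaning yes. But chickpeas given the hormone cytokinin can form uninfected swellings that also turn pink, through an unidentified pigment, so colour overcounts infections.

The zebrafish reporter mpeg1:mCherry is meant to identify immune cells called macrophages. At larval tail wounds it also marks some neutrophils, whose behaviour is then attributed to macrophages. Both identifiers lose their exclusivity when circumstances change.

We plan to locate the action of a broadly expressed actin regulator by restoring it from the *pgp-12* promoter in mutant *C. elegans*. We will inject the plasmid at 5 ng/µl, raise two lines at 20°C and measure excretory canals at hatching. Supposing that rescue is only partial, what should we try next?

| Identifier | Intended target | Circumstance | Also included |
|---|---|---|---|
| Pink colour | Infected nodules | Cytokinin | Uninfected swellings |
| Red reporter | Macrophages | Tail wound | Some neutrophils |
| *pgp-12* | Excretory cell | Embryogenesis | Other tissues |

Injecting more DNA is tempting. However, canals start growing in the embryo, where both *pgp-12* and *glt-3* reporters are expressed beyond the excretory cell. Improved rescue could come from other tissues and would not establish autonomy. Unlike a miscount, this cannot be corrected by reclassifying cells, so change where the protein is supplied.

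- Image your driver's reporter in whole embryos throughout outgrowth.
- Repeat the rescue with the cleaner 785 bp *T28H11.8* promoter. It starts hours after the cell's birth, so failure is ambiguous.
- Test necessity by expressing ZIF-1 from that promoter to degrade the ZF1-tagged regulator.
- Include a tag-only, no-driver strain, because early somatic cells have their own ZIF-1. Use *zif-1(gk117)* if they need the regulator.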